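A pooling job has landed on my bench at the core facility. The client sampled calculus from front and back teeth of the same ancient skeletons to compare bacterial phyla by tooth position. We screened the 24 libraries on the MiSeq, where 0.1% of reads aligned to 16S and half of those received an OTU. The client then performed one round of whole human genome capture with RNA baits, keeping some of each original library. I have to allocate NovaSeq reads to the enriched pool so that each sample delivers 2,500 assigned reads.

Straight scaling from the MiSeq says 5 million reads each, but those rates describe the libraries before capture. Afterward, an apparent 16S read from calculus may be only half as likely to land in an OTU. Changing sequencers gives me no reason to think we will escape that.

Our routine checks would miss it, too. The pool could show the same 16S share, less than 1% human DNA, and longer human inserts, and still come up short. Nobody has established why.

1. I'll model assigned reads as N × p × r, with N the 16S count after capture, p the shotgun assignment rate, and r the captured rate divided by the shotgun rate. With p = 0.5 and r = 0.5, N must reach 10,000.

2. At 0.1%, that means 10 million reads per sample, so I'll provisionally reserve 240 million. This doubling is the decision that matters most.

3. My value of r comes from thin evidence and may not suit this kit. I'll put several original libraries beside their captured versions on a small run, with the same read length and pipeline. I'll log 16S share and assignment rate in separate columns, then revise the reservation.

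4. Before committing, I'll check duplication. It can climb about fifty-fold with capture, and rereading the same molecules would buy nothing. If assignment has dropped, I'll also search the rejected reads for human matches, low complexity, and chimeras.

5. I'll base rarefaction on what is actually assigned and compare each pilot pair at one depth. I expect their phylum proportions to agree fairly well, which would leave the tooth-position question answerable.

My handover note will say that finer ranks, diversity measures, and functional profiles each need their own validation before anyone merges the screening data with the enriched data.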